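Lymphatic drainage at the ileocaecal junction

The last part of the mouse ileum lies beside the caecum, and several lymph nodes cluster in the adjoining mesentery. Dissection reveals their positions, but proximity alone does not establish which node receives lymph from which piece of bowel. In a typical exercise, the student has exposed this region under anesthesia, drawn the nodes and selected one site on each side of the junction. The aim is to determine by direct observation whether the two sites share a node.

The customary approach is to inject 2% Evans blue or Chicago blue. Either enters lymphatics within minutes, but also spreads through neighboring gut and nodes, so separate territories can appear to overlap. India ink and graphite suspension have the opposite defect: they remain confined and give no visible drainage.

Success depends chiefly on choosing black Chinese calligraphy ink, which combines a confined deposit with passage to the node in seconds. India ink cannot stand in for it merely because both contain carbon. Differences in binder, aggregation or particle size may be responsible, although none has been shown to be the cause.

1. Validate the ink at an ileal site. Use AMI if available, starting straight from the bottle, as there is no established dilution. Proceed only if the deposit stays small and a vessel and node blacken within a minute.
2. Display the nodes and start the video beforehand, since filling is rapid. Using one site per mouse keeps the source unambiguous.
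3. Introduce a fine needle, such as 29G, parallel to the surface with the bevel up. Inject 10 µl and look for a small pocket under the serosa, which excludes a luminal injection.
4. Track the lymphatic to its end and photograph the node at one minute.
5. When sound pockets yield no drainage, try a different ink before altering anything else.
6. Check the assignment. The ileum should mark the fourth, most distal small-intestinal node, and the caecum should mark the separate large node closest to it.
7. Corroborate each site with fluorescent antigen in further mice. At 24 hours, run every node separately by flow cytometry, expecting labeled dendritic cells only in the assigned node. Combining nodes can dilute the signal around fourfold.

The tracer ranking is qualitative and covers a single brand of each ink in this tissue. Smaller doses of blue dye, or India ink over longer periods, are not ruled out. Blue dyes remain useful for displaying lymphatics when the segment of origin does not matter.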